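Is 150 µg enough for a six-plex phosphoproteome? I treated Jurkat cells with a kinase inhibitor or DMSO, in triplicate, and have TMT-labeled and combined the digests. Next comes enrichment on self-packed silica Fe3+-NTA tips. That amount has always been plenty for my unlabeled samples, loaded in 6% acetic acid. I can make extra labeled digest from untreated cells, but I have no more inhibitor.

It can be enough, but change your loading buffer first. Your experience comes from unlabeled phosphopeptides, and TMT-labeled ones are more liable to end up in the flow-through at 6% acetic acid. Ordinary TiO2 protocols lose them as well.

For your Fe3+-NTA tips, use plain aqueous 0.5% acetic acid, at roughly pH 3, to condition the resin and take up the desalted sample. Once it is loaded, apply 1% trifluoroacetic acid in 80% acetonitrile, then more loading solution. Recover the peptides in 200 mM ammonium dihydrogen phosphate and desalt them.

The size of the gain is uncertain, so try that extra labeled digest at both acid strengths before committing the real pool. Collect the unbound fraction and washes, dry and desalt them, and run a second enrichment at 0.5%. A peptide's area in the first eluate, divided by its combined area in both, gives a best-case recovery. Don't judge by specificity or channel ratios, which can look excellent despite heavy losses.

Finally, multiply your normal input by the ratio of unlabeled to labeled recovery, and see whether 150 µg covers it.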